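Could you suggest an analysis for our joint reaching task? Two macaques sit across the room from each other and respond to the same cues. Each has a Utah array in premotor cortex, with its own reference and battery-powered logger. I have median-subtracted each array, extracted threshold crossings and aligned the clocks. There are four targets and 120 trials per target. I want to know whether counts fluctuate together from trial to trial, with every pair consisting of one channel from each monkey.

Correlating raw counts across all trials would mistake common responses to the targets for trial-to-trial covariation, so remove the target means first.

Your existing crossings are suitable. Within one array, background voltage that survives median subtraction can push several electrodes over threshold together and inflate correlations, which calls for whitening across channels before detection. Your pairs, however, span two animals with separate references and electronics. Their electrodes do not share that background, so go ahead with the usual analysis.

1. Count crossings in a fixed window, such as the 500 ms after the cue.
2. For each channel and target, subtract the mean count and divide by the standard deviation.
3. Pool these scores across targets and compute the Pearson correlation for each pair.
4. Compare the mean correlation with values obtained by shuffling one monkey's trials within each target.
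5. Plot counts across the session, since both animals tiring could produce a correlation through slow drift.

Describe the result as multiunit covariation between animals, which may reflect shared arousal or movement timing.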